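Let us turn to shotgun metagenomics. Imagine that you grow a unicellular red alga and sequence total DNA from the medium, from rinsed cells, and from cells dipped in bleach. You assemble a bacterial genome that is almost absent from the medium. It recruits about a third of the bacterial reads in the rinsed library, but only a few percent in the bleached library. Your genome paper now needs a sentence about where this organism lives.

Many of you will say it lives on the surface, and it might. But an endosymbiont can show the same drop. Perhaps bleach reaches its DNA inside the host, or perhaps it removes an abundant extracellular stage. The evidence is sparse, but both would act before sequencing, so reading whole genomes cannot undo them.

Give both percentages and write "closely associated, location unresolved." Then go and look. Hybridize a specific fluorescent probe, run an antisense control, and examine confocal stacks from the side to see whether the signal lies within the cells.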